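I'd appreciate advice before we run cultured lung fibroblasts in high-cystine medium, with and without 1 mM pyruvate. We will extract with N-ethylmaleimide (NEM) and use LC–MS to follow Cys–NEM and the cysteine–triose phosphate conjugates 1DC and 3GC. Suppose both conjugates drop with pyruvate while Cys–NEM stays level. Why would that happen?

The telling detail is that pyruvate differs between your NEM-extracted samples. In bile duct cancer cells with high cystine uptake, pyruvate produces this pattern and binds cysteine as 2MTDC, an adduct that NEM extraction depletes. Free cysteine probably falls while NEM recaptures the bound portion, but pyruvate may instead drain triose phosphates. Neither explanation is established for fibroblasts. Extract parallel wells in plain 80% methanol for 2MTDC and triose phosphates, and check spent medium for exported conjugates. Report Cys–NEM as chemically available cysteine, and count the conjugates as support only if triose phosphates and export are unchanged.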